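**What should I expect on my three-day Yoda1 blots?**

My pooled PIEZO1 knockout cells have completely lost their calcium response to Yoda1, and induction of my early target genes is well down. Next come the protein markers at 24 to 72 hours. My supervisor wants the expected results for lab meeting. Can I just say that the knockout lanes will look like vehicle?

**Best answer:** Leave that prediction open. Knockout often erases Yoda1 responses, even four-day ones, but prolonged treatment may act through routes your short assays miss. Published outcomes conflict, so find out directly.

Blot knockout and scrambled-guide cells together, with vehicle at each time, in three or more independent runs. For each protein, divide the knockout's log fold change by the control's. That estimates the fraction retained, although weak control responses make it unreliable.

A surviving response proves neither failed editing nor off-target action. Use validated null clones to exclude leftover functional cells.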